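Anyone studying transcription would assume that a mutant that fails on its isolated DNA target is inactive. But I read that a mutant of the cancer protein EWS/FLI can barely activate a lone repeat and still drive the native promoter containing it, possibly helped by neighbouring factors.

Immunologists meet something similar. Trimming a peptide close to its binding core can weaken T cell stimulation, perhaps because the flanks steady it on the molecule that displays it. In both, the minimal version underperforms without its surroundings.

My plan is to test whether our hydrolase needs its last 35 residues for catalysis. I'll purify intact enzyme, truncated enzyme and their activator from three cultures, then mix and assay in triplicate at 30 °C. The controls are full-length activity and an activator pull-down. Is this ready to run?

My enzyme's surroundings are its activator, which will be absent throughout expression. I could therefore call a dispensable tail essential. Unlike those cases, timing may matter too, because the partner probably shields newly made enzyme from aggregation.

So the plan needs another arm. A truncation can be dead after mixing but active after co-expression, even when both my controls pass. I'll also co-express each enzyme with activator, capture it by an N-terminal tag and gel filter. With activator saturating, I'll divide the truncation's rate per enzyme by that of full length made the same way. Activity by either route means catalysis doesn't require the tail.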